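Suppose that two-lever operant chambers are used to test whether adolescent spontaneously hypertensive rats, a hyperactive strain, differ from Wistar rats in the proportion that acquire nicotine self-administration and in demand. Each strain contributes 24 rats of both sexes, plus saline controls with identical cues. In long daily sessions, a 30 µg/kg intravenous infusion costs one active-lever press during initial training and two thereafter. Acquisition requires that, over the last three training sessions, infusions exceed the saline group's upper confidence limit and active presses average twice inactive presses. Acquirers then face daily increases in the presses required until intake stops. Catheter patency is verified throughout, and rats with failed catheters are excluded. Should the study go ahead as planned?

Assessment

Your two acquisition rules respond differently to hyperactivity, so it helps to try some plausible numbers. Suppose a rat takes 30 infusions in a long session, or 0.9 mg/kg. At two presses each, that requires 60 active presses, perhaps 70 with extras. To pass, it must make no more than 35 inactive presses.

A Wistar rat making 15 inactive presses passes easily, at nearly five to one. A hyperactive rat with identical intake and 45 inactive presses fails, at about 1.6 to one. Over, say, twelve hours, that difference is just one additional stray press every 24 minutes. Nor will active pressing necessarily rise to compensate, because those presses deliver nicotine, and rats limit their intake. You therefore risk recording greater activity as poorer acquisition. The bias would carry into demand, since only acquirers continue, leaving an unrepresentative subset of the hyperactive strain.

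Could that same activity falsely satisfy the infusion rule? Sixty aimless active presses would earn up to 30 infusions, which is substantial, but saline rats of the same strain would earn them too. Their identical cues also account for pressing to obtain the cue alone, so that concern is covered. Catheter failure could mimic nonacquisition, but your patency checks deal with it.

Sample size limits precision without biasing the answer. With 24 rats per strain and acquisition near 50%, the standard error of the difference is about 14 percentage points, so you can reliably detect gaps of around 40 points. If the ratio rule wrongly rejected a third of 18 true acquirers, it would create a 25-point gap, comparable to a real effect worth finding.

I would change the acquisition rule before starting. Yet intake alone would be too generous, because an aimless rat can exceed a confidence limit for the saline mean. I still need evidence that its pressing is directed. When would that become visible? At two presses per infusion, indiscriminate pressing is a cheap way to get enough nicotine. At ten, the same 30 infusions require 300 active presses, and 45 stray ones no longer threaten the ratio. Your escalation phase therefore provides the test, but you exclude the ambiguous rats just before it.

Whether they actually sharpen up is something only an experiment can reveal. Some do, although the evidence is limited, and extra practice may contribute as much as price.

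Advance rats that exceed their strain's saline limit but fail discrimination, and count them as late acquirers, with their demand data, if they reach two to one over a prespecified escalation window. Report acquisition with and without them, and score saline rats likewise to gauge false positives. I am fairly confident that this is the fairer comparison.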